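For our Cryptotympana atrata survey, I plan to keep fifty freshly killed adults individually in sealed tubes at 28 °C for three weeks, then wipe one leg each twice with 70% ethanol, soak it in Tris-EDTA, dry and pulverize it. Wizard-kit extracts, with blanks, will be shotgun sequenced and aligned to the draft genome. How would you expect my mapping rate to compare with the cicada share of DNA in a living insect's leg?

Shotgun sequencing samples whatever DNA is in the extract, and the Wizard kit purifies microbial DNA along with insect DNA. Your mapping rate will therefore roughly track the cicada share of usable DNA on the day you extract, less a little for gaps in the draft genome. In a living leg, which is mostly muscle and epidermis inside cuticle, that share should be very high.

My first thought is whether microbes left on the surface could dilute it. On a fresh leg I wouldn't expect them to matter much, since a thin surface population holds little DNA compared with the tissue, and wiping and soaking remove some of it. But these legs will have spent three weeks attached to a moist carcass in a sealed tube at 28 °C. That is ample time to rot. The cicada's own nucleases will start cutting up its DNA, while gut and surface bacteria, and possibly fungi, spread through the body and into the legs, consuming the muscle. Host DNA will be disappearing as microbial DNA builds up, much of it inside the cuticle, where ethanol wipes and Tris-EDTA won't remove it. Pulverizing then releases it all.

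So I'd expect a mapping rate well below the cicada share in a living leg, with large differences between individuals and quite possibly mostly microbial reads in many. I can't give a reliable percentage, because it depends on how each carcass decays. Clean blanks wouldn't be reassuring, since they only reveal contamination from reagents and handling.

I'd change the storage rather than wash harder. Remove the legs at death and freeze them, or put them in plenty of 95% or stronger ethanol. If the three weeks are meant to mimic carcasses found in the field, preserve one leg from each animal on day zero, and sequence a few pairs shallowly to find out how much extra depth you'll need.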